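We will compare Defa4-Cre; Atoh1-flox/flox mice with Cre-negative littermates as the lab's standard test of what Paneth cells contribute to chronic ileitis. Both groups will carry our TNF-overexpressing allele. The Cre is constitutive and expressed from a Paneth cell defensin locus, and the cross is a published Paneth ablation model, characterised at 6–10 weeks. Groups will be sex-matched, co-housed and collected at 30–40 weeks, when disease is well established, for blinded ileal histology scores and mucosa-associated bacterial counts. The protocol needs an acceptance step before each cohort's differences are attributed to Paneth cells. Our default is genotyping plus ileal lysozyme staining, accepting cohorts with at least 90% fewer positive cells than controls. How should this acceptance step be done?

If Paneth cells shape the ileitis, you would expect the mutants to lose lysozyme staining and differ in histology or bacterial counts. What matters is whether anything else could produce that combination. Littermates, sex-matching, co-housing and blinding deal with the main background, cage and scoring effects.

Inflammation can deplete lysozyme in surviving Paneth cells. In controls, that would make your 90% threshold harder to meet, while in mutants it could exaggerate ablation. Looking at crypt-base morphology on your existing histology slides helps with this, although a profound deficit against inflamed controls is already reasonable evidence of lost Paneth function.

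The harder question is whether only Paneth cells are lost. Atoh1 is also required for goblet and enteroendocrine cells, so specificity depends on the deletion staying out of stem cells. Your Cre is constitutive, and you are collecting months beyond the characterised age, under inflammation that can push Paneth-lineage cells back towards a stem state. Either that reversion or occasional Cre expression in a stem cell could establish permanently Atoh1-null crypts, which could accumulate with time. This may not happen in your mice, but characterisation at 6–10 weeks cannot exclude it.

Such crypts would stop supplying goblet cells, and the resulting mucus defect could itself change both mucosa-associated bacteria and ileitis scores. Those animals would have the right genotype and pass your lysozyme threshold easily. The two explanations do differ in the tissue, however. Selective ablation should leave goblet cells present, whereas stem cell deletion should produce whole crypts and adjoining villus ribbons without them. Inflammation can deplete goblet cells too, so the telling sign is sharply bounded absence, including in less inflamed areas, beyond that seen in your TNF controls.

Keep genotyping and the lysozyme threshold, but also require goblet cell preservation in each cohort's own ileum at 30–40 weeks. Stain adjacent sections for MUC2 or with Alcian blue, and score goblet-free crypt-villus units blind along the region used for your outcomes, against a margin over controls fixed in advance. Attribute differences to Paneth cells only when both staining criteria pass, and report a cohort with excess goblet-free units as having broader secretory loss.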